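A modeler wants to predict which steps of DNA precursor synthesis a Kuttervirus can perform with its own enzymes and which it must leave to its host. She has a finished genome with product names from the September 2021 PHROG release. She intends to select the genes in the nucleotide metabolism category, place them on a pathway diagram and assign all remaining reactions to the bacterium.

Question 1. Why might her diagram exaggerate dependence on the host?

Answer. An enzyme in a misnamed family is filtered out, and stricter E-values cannot recover it because they assess only similarity. She must also examine confidently named genes in other categories.

Question 2. How could she recognize such an enzyme?

Answer. She should list unexpectedly repeated roles, search all protein profiles against pdb70 (probability above 80%, E-value below 1e-3, with adequate coverage) and inspect gene neighborhoods. In Kuttervirus, phrog_800 appears as an extra "terminase small subunit" distant from the normal pair. It accompanies nucleotide metabolism genes and matches deoxynucleoside kinase structures. Together these clues outweigh any family score, although its position alone would not.

Question 3. What should enter the model?

Answer. After confirming that relatives share this organization and that another gene provides the small terminase, she should add a putative deoxynucleoside kinase, citing the displaced label, release and evidence. Its activity and substrate need biochemical testing, so the reaction stays provisional. Had structure and context disagreed, she would have recorded an uncertain function.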